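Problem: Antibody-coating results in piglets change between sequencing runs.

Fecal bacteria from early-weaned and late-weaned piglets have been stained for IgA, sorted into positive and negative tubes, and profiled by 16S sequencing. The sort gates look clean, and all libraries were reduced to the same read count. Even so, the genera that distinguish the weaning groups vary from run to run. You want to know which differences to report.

Each piglet's result comes from two separately prepared libraries, which seldom yield equal numbers of reads. That original mismatch can influence coating scores even after rarefaction, creating or masking a weaning effect. One possible explanation is that denoising strips more rare variants from the smaller library, leaving zeros that subsampling cannot fill. This is unproven, and the direction and size of the bias must be checked locally.

**Diagnose.** Return to the unrarefied totals and calculate rel_depth = log2(positive reads / negative reads) for every animal. Graph it by weaning group and run.

From the rarefied table, compute −(log pos − log neg) / (log pos + log neg), using each genus's proportions in the two tubes plus a pseudocount. Remove genera missing from 75% or more of any run's samples. Run PERMANOVA on Euclidean distances between these index profiles to test rel_depth and run. Then assess weaning with both accounted for, restricting permutations to within runs.

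**Correct.** The essential change is to carry the mismatch into every genus's model:

index ~ weaning + rel_depth + run + age + sex

Add farm if there are several, and control the false discovery rate. Do not count on batch correction software to do this job.

**Verify.** Bootstrap significant effects, because the index is not normally distributed, and look for a consistent sign across runs. Plot each against rel_depth within groups. Be wary if it fades on adjustment, in animals with comparable rel_depth, or once zeros are removed. Repeat with log2(pos/neg) and a half-read pseudocount, as tiny pseudocounts exaggerate dropouts. Suspect contamination when environmental genera look uncoated and vary by run.

**Interpret.** Heavier coating might itself alter read yields, so consult the sorter's cell counts and percent positive, and show results before and after adjustment. When the groups occupy nearly separate rel_depth ranges, resequence to similar depths or state that the comparison is confounded.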